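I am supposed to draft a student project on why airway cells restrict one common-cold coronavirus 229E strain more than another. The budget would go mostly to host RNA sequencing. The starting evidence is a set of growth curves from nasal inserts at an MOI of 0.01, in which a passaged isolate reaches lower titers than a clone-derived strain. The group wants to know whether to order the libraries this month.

The project assumes that the gap belongs to the strain. Yet defective particles in a passaged stock can depress growth and induce interferon even at 0.01, so we might sequence the response to one bad preparation. Before ordering, I will compare triplicates at 0.001, 0.01 and 0.1, with the lowest as my main test. A gap persisting there before the plateau supports going ahead. A deficit only at higher doses probably comes from the stock, and sequencing waits. These dose boundaries are poorly established, so I would confirm with an independent preparation.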